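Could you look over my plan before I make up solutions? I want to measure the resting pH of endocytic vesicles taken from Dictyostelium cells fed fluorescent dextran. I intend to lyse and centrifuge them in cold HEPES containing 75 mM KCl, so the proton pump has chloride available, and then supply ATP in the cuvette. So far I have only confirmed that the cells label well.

Your 75 mM KCl stands out. Beyond roughly 25 mM monovalent ions, these vesicles can stick together and lose protons during isolation, and ATP may not reacidify them. From lysis onward, use 210 mM sucrose, 20 mM HEPES, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol, brought to pH 7.3 with Tris. Hold the sucrose steady and measure promptly. Findings vary among labs, so split your first batch between the two buffers at equal osmolarity and compare acidity and aggregation.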